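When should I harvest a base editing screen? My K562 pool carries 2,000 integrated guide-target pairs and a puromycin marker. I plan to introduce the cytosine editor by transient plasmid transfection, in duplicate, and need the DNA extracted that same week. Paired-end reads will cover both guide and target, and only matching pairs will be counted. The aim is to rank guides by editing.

Best answer: Most people would bring up lentiviral recombination, which separates guides from their targets, but counting only matching pairs takes care of that.

The other thing to consider is that you're asking dividing cells to do something that may slow them down. Given enough generations, those doing the least of it can dominate. This is probably why K562 screens with a constitutive cytosine editor can lose editing and replicate agreement from about three weeks, and why people running them pool a verified plateau around days 10–17.

That takes prolonged growth under the burden, though. Your library cells first meet the editor at transfection and will be lysed within days, so the constitutive schedule doesn't apply. A short transient exposure is an accepted way to rank guides. Harvest about three days after transfection, as usual, and divide edited reads by total reads for each correctly paired guide.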